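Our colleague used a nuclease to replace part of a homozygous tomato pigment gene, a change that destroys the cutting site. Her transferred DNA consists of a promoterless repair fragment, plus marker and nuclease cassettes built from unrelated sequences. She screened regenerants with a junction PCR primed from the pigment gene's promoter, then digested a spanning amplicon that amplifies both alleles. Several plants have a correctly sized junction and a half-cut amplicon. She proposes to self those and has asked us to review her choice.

Map the outer junction primer against the entire transferred DNA, because that decides how much the junction band means. If a donor carries the target's promoter anywhere, even in its marker or nuclease cassette, it can recombine with itself or another copy and insert a convincing junction elsewhere in the genome. Half-cut plants then often fail to transmit a replacement, and fully resistant plants with any junction deserve priority.

Her repair fragment has no promoter, and her other cassettes are unrelated to the target. The primer has nowhere to bind in the donor, which therefore cannot build this junction by itself. Her plants are reasonable candidate heterozygotes, and she should go ahead with the usual checks.

1. Confirm that the starting line's amplicon cuts completely in the same run. Cut signal divided by total signal should be near 50% in her candidates.
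2. Record the junction sizes and advance the chosen plants. Keep any with oversized junctions in reserve, since true targeting can involve end joining on one side.
3. Self each candidate and genotype about twelve offspring. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n offspring is 1 − 0.75^n, or 97% for twelve. Sow more if she suspects chimerism.
4. Use a PCR specific to the original allele to find offspring that lack it but retain the junction. Check by size or sequencing that their spanning product contains only the donor-derived allele. A junction that segregates independently of the target lies elsewhere.
5. Examine both ends by DNA blotting and long-range PCR, because one correct junction does not establish the structure of the other.

These checks cover chimerism and ectopic targeting, which remain possible with her design. We see no reason to change her selection.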